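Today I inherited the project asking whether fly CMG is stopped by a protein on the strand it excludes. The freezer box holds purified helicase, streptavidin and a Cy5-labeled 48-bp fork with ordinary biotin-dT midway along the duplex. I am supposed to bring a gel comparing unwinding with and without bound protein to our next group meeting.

A product band appears only after CMG both loads and translocates, so I must keep loading equal between lanes. Attaching the protein beforehand could halve my yield, probably by obstructing access. I'll therefore give CMG the naked fork in ATPγS, introduce the blocker afterward, and finish with ATP plus free biotin.

I'll order traptavidin too, because streptavidin slips off this attachment in double-stranded DNA. Its stability on a single strand would falsely reassure me, so my helicase-free biotin challenge will use the annealed fork under assay conditions.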